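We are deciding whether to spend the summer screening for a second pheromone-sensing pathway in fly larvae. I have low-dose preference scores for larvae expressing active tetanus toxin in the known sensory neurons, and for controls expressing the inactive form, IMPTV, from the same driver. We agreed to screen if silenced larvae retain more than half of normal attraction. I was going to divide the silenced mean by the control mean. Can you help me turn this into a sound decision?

Your decision depends most on the denominator. Expressing IMPTV can reduce attraction even though it cleaves nothing. Dividing by that reduced score would inflate the surviving fraction and could launch a screen that your own rule would reject.

First measure normal attraction in larvae carrying UAS-TNT and the driver's empty landing site. Test them at your dose, in the same sessions as both toxin groups and driver-only larvae, with backgrounds matched. No general factor can correct your old scores.

For every plate, divide pheromone time minus control time by total time. Let B be the non-expressing mean, I the IMPTV mean and T the silenced mean. Apply your threshold to T/B, resampling plates within groups to get an interval. If that interval spans one half, the decision is still open.

Also estimate the three pairwise differences with Tukey intervals. B − I shows how far your original denominator fell short, while I − T measures synaptic block if expression is comparable. Before screening, try another silencer, because incomplete block could also leave residual attraction.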